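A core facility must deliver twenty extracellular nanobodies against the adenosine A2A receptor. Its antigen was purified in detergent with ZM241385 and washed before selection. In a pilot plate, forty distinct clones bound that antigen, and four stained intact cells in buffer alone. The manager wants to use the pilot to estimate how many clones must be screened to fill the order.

Let f be the extracellular fraction. Selection on washed receptor can admit clones that bind cells only with ligand present, so let d be their share of that fraction. Buffer-only staining measures f(1 − d), which cannot determine f. No dependable general value of d exists.

Therefore, restain all forty with vehicle, ZM241385 itself, an agonist, and two dissimilar antagonists, maintaining saturation through readout. If k clones stain specifically in any condition, k/40 estimates the usable fraction. Plan on roughly 20 × 40/k distinct binders in total, screened the same way.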